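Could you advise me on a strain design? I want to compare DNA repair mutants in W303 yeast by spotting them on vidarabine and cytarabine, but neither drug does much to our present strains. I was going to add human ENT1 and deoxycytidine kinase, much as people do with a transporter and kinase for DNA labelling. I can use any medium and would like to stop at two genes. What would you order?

Keep deoxycytidine kinase, but replace ENT1 with **human adenosine kinase**. Plate on defined medium with no thiamine, adenine, uracil or leucine, after making your strains prototrophic accordingly. Yeast imports enough of both drugs there, and what it mainly lacks is their first activating phosphorylation. Your draft should activate cytarabine, but it risks weak vidarabine activation because deoxycytidine kinase handles that drug poorly. Integrate the two kinases together, verify both by blotting and titrate each drug. Return to ENT1 only if both proteins are present and sensitivity is still weak.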